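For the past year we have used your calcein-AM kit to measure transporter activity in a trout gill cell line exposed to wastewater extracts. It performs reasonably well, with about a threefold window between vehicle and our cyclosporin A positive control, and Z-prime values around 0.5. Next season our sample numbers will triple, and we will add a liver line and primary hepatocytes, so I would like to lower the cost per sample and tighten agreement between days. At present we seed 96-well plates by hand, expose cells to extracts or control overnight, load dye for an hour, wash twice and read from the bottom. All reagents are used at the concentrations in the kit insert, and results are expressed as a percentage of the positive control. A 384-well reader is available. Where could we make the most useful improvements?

Moving to 384 wells should save most, cutting reagent use about fourfold, but tighten the assay first, since a Z-prime of 0.5 leaves little margin.

- Buy calcein-AM separately, freeze single-use aliquots in dry DMSO, and titrate 0.1 to 1 µM for each cell type. Less dye often widens the window.
- Seed with a dispenser, standardise confluence and loading temperature, and fill edge wells with buffer.
- Try kinetic reads without washing, since hepatocytes detach easily.
- Scale between vehicle and cyclosporin A on every plate, and track drift with a frozen reference extract.
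- Add a viability readout, since toxicity can mask inhibition.

If direct inhibition is your endpoint, add extracts 15 to 30 minutes before the dye, as overnight exposure also allows induction. Compare old and new formats on three days before switching.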